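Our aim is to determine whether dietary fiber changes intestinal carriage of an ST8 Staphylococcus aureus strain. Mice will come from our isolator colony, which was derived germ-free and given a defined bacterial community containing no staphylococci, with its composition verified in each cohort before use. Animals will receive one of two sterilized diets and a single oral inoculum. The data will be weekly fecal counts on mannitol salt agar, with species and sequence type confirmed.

All confirmed S. aureus colonies will be attributed to the inoculum. That attribution would need shipment screening and typing finer than sequence type in commercial mice, whose own ST8 strains can keep cultures positive after an inoculation fails. Our animals have a verified community without staphylococci, so that source of error is absent and routine identification is enough. We will report the proportion of culture-positive mice on each diet and compare log CFU per gram of feces, accounting for cage and repeated sampling.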